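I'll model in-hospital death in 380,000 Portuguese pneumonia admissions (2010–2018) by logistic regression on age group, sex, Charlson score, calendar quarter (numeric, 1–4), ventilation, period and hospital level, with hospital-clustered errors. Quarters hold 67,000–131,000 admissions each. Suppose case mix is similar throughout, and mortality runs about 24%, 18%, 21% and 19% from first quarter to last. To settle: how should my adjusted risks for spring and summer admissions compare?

Spring corresponds roughly to the second quarter, at 18% mortality, and summer to the third, at 21%. With similar case mix, adjustment should leave that three-point gap largely intact. Sampling error is only about 0.2 points, and the logistic link is not a concern, since probit or other links would preserve the ordering at these risks.

The coding of quarter matters much more. A numeric term forces the same change in log odds at every step, whereas the data fall, rise and fall again. The large, high-mortality first quarter pulls the slope downward, by roughly 1.2 to 1.5 points per quarter. The resulting errors do not cancel in the comparison, because spring is overestimated by about three points and summer underestimated by about one. Clustered standard errors do nothing to correct this.

As specified, the model will therefore put spring slightly above summer, at roughly 21.5% versus 20%, with an odds ratio near 0.92 per quarter. That reverses the real ordering. Quarter should be entered as a four-level categorical variable, after which standardised risks should be about 18% for spring and 21% for summer, a summer-to-spring odds ratio of about 1.2.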